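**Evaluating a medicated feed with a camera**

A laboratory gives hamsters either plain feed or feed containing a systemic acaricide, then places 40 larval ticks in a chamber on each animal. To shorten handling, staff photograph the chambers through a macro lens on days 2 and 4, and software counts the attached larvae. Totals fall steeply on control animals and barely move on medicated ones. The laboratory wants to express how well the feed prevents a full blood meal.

Photographs cannot supply that figure. Like a microscope, a camera misses larvae hidden by fur or the chamber rim. Dead larvae remain in the picture, while newly visible ones mask departures. Differences between images therefore tend to exaggerate protection, and a steady total shows only that there was no net detachment.

Collect the fed larvae instead. Cage each hamster alone on wire above water, using about ten per group. Search the water twice daily from infestation through day 4, continuing while live larvae are feeding, and tally flat and replete larvae separately. Percent efficacy is 100 × (C − T) / C, where C and T are the mean replete counts per control and treated hamster. Keep these larvae for about eight weeks and recalculate using molted nymphs.

Check that every control yields replete larvae, and compare the share of applied larvae accounted for in each group. Treat each hamster as one replicate and show its yield beside its plasma drug level, because one light eater can supply all the survivors.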